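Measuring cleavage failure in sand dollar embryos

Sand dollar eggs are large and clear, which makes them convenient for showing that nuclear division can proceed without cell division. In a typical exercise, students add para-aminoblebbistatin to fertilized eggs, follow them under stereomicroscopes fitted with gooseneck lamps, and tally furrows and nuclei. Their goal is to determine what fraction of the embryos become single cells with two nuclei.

A tally of undivided embryos can reflect the lighting as well as the inhibitor. In the purple sea urchin, 5–7 minutes of intense white fiber-optic light can lift this block with the drug still present, despite its reputation for photostability. Furrows form promptly, probably because myosin and its partners are already waiting at the equator. Continuous bright viewing could thus remove the very cells being counted.

The evidence is qualitative and limited to that species, so treat the following as a starting procedure for sand dollars.

1. Vortex calcium-free seawater rapidly while adding stock to 100 µM. Half that concentration permits substantial furrowing in urchins.
2. Treat well ahead of cleavage. Purple urchins at 10–15°C are treated about 60 minutes beforehand, and faster embryos need an adjusted schedule.
3. Cover the culture with foil, and follow development in solvent-treated siblings.
4. For each count, remove 200–300 µL, examine it quickly by dim transmitted light and throw it away.
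5. Score furrows, completed divisions and nuclei separately. Elongation and shallow indentation are compatible with arrest. Nuclear cycles continue with a delay, so record the sampling time.
6. Make any fixed preparations from the covered culture, working in low light.

Before the class, find out how your embryos respond. Once controls have cleaved, photograph a small arrested sample, illuminate it at full power for 5–7 minutes without changing the medium, and photograph it again. Monitor its temperature, and compare it with treated siblings kept equally warm in darkness. Repeat with other durations to find a safe viewing time and, if release occurs, a dependable release time.

These times apply only to the lamps, distance and volume tested. Inactivation of the drug is the likely explanation for release, but the responsible wavelengths are unknown and heat may contribute.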